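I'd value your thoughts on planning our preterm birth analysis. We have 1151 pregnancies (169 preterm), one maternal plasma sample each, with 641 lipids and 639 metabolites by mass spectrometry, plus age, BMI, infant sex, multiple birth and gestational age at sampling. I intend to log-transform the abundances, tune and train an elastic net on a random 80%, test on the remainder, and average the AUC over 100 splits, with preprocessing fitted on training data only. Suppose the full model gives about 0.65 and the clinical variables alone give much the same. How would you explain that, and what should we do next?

What stands out is that five clinical variables share a penalty with 1,280 molecular features. Shrinkage strong enough to control that much noise can also weaken a good predictor such as multiple birth, so a small molecular gain could be offset by a loss of clinical signal. It is unlikely to conceal a large gain, though. With about 135 preterm cases in each training set, a few strong markers should be selected and lift the AUC well above 0.65.

The best explanation is therefore that these plasma measurements add little predictive information at this sample size. Preterm birth has several causes, one sample may precede the relevant changes by months, and some molecular signal simply restates BMI or multiple pregnancy. Individual lipids can still be truly associated with the outcome without improving prediction. Your preprocessing avoids leakage, so the modest performance is credible.

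Next, I would fit the combined model with the clinical terms unpenalised and compare it with the clinical model on identical splits. Report the paired AUC difference, with uncertainty from resampling women through the whole procedure. Each test set has only about 34 cases, and the 100 splits overlap, so they cannot be treated as independent replicates. Then examine a few prespecified subsets, such as singletons and spontaneous or early preterm births, treating any improvement as exploratory until validated elsewhere. If the difference stays near zero, report that the panel offers no demonstrable gain over clinical information.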